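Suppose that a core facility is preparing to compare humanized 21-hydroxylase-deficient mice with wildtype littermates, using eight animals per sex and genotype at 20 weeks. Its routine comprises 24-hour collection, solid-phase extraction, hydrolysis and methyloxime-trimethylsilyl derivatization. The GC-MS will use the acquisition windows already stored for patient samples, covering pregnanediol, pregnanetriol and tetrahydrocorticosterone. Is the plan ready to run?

Stored windows amount to a prediction of what the sample contains, and this prediction was made for another organism. Each species has its own enzymes for making and clearing hormones. Products outside the prediction go unrecorded, however well the instrument performs.

Take the three targets in turn. Pregnanetriol depends on CYP17A1, which adult mouse adrenals lack. Pregnanediol comes from the right precursor, progesterone, but makes no allowance for the mouse's extensive hydroxylation, so its value is uncertain. Tetrahydrocorticosterone is known to fall in mutant females, yet is below detection even in wildtype males. The facility could thus report little abnormality in animals whose plasma progesterone is some twenty times normal.

The acquisition method needs changing first. It must capture tetrahydroprogesterone with three additional hydroxyls, tentatively assigned to positions 6, 11 and 16, the demonstrated marker in both sexes. The parent mass is 366. Adding 29 for one ketone and 72 for each of four hydroxyls gives 683, with fragments expected at m/z 652 and 562. Run full scans, compare genotypes within each sex, and use the complete spectrum and retention index to distinguish the candidate from its isomer tetrahydrocortisol. Only then store new windows.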